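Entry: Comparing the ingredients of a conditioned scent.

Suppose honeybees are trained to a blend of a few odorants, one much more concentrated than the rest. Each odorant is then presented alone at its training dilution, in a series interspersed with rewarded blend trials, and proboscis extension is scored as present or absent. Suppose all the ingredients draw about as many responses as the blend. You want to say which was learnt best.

Diagnosis: This tie does not establish equal learning. After training on limonene, myrcene and β-pinene in hexane, one at 1:10 and two at 1:100, only the major ingredient matches the blend in an initial 1:1000 test. All three match it in later, stronger tests.

Remedy: Train fresh bees and present every ingredient at one weak dilution before anything stronger. Use 1:1000 for that trio. Check that separate bees can learn and discriminate each odorant at that level. Among bees that always answer the blend, compare each ingredient with it by McNemar test, dividing 0.05 by the number of comparisons.

Other recipes: A weak opening test is worth trying, although the right dilution could differ. Before scaling up, reward two groups of about 30 bees equally. Test one at training strength and one at a weaker, detectable level, randomising odorant order. Retain the weak test if it reveals extra differences.

Decision: Set the tie aside, and report unequal learning only if the ingredients differ from one another in the new run.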